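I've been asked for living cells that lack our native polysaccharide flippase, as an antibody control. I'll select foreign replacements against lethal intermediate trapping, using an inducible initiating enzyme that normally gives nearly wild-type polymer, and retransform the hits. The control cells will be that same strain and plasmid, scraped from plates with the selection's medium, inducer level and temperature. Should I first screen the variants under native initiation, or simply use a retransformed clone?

A chance suppressor could masquerade as a useful allele, but retransformation already covers that.

I pause instead at judging a protein by survival, which can look fine on a fraction of normal activity. The receptor US28 keeps signalling strongly after most of it is gone, probably because a little nearly fills the pathway's capacity. My variants could be similarly deceptive, and flippases selected this way often fail with native initiation, however normal the selection strain's yield.

For that hidden weakness to bite, though, the cells must meet a demand that selection didn't impose. Mine never will. Promoter, gene dosage, medium, inducer and temperature all stay the same, so the test they pass is exactly the job they'll do.

A second background would add nothing. I'll take a retransformed clone that grows well, freeze a stock, and plate it for the antibody control.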